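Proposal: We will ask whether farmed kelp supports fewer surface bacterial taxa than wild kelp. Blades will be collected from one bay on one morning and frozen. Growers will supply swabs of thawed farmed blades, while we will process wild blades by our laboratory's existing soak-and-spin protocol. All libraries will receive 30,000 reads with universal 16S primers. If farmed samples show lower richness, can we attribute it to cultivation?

Review: Season would ordinarily be my first objection, but collection on one morning removes it. However, only one group has its surface rubbed. Where host contents can be mistaken for the target, unequal injury means unequal background.

Swabbing kelp gives more chloroplast reads than washing, probably through damage to its outer cells. The farmed libraries would retain fewer bacterial reads and could appear impoverished with no effect of cultivation. Recovery method also shifts taxon abundances, so filtering afterwards cannot rescue the comparison.

Ask the growers for frozen blades, and wash both groups identically. Use sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover, shaking for two hours at 25 °C. Spin out debris at 300 × g for 15 minutes, then harvest bacteria at 10,000 × g for 10. Choose the bead-free QIAamp stool kit, since purity outweighs yield for kelp, and compare richness at equal bacterial read depth.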